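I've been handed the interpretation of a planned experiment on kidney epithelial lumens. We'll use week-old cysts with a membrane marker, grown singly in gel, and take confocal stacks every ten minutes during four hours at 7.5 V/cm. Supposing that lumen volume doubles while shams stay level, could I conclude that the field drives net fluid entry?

Volume is standing in for transport, so I should ask whether the stimulus could also drag on whatever holds the lumen shut. That can overwhelm the flow being measured. Domes deflate in such fields unless the surrounding monolayer's migration is stalled, probably because their rims give way.

For that to happen, though, there must be a sheet to migrate and a rim joining it to the lumen. Separate cysts in gel have neither, and they inflate at this field without any stalling.

So yes, doubling would mean net fluid entry caused by the field. I'll leave the cysts untreated, normalize each lumen to its own baseline and report the increase relative to shams.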